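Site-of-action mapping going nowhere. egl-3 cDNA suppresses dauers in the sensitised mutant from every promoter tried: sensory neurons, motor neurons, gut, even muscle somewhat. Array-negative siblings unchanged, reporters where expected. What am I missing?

You're probably measuring where excess EGL-3 can work, which may differ from where it normally works. I'd consider these explanations in order.

1. EGL-3 acts at a distance. It can suppress dauer from gut and partly from muscle, possibly because it is secreted and cleaves neuronal insulin precursors after release. That mechanism is unproven, and for other phenotypes it can rescue fully from particular neurons and fail elsewhere, so check it as below.

2. Overexpression creates a bypass. Many tissues express insulin-like precursors, and a little extra mature agonist could tip a sensitised strain. Reinject at 1 to 2 ng/µL or use single-copy insertions, and see which promoters still work.

3. The arrays leak into the relevant neurons. Trace enzyme can suffice while its reporter stays invisible. Single-copy insertion helps here too, as does avoiding neuronal co-injection markers.

4. The arrays suppress nonspecifically. Negative siblings don't control for this because they also lack the marker and array DNA. If a marker-only line suppresses, change the injection mix.

To separate these quickly, score three lines each of promoterless cDNA and catalytically dead EGL-3, alongside an existing line. Suppression by promoterless cDNA alone suggests leak, suppression by dead enzyme suggests an artefact, and neither suppressing favours distant action or bypass. Then delete the candidate neuronal insulins, which should abolish gut rescue if it works through them.

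For the map itself, I'd switch to removing endogenous egl-3 with a floxed allele and tissue-specific Cre in your sensitised background, starting pan-neuronally and in gut, since both express it, and then narrowing down. Skip auxin degrons, because EGL-3 sits inside the secretory pathway, out of TIR1's reach.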